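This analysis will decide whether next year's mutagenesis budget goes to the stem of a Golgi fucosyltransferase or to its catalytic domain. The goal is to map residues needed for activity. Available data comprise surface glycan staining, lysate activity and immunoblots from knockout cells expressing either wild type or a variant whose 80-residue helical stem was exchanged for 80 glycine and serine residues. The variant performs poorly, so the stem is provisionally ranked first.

Allocation will wait until linkers of 4 and 42 residues have been assayed beside both existing constructs. The current variant confounds sequence with length, because flexible chains can extend much farther than helices, and a roughly half-length linker may recover the lost activity. The replacement with the best cellular product and expression-normalized activity will govern the decision. Any full rescue will show the stem sequence to be dispensable for activity here and send funding to the catalytic domain. Otherwise, we will test lengths near the best, since the optimum cannot be reliably predicted.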